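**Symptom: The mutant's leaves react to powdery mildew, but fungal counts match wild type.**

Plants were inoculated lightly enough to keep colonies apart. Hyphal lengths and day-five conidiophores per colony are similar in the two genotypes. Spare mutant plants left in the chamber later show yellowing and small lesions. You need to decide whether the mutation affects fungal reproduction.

**Likely cause:** The assay may have ended before the host response mattered. Low spore density can postpone and reduce necrosis, leaving the fungus the living cells it needs throughout the measurement.

**Remedy:** Raise the density and score later, by area.

1. Inoculate three-week-old mutant and wild-type plants together at roughly 100 conidia/mm², checking deposition on agar-coated coverslips.
2. On day seven, stain at least ten leaves per genotype, each from a different plant, with trypan blue.
3. Count mature conidiophores in five random 0.16 mm² fields per leaf, even if they are dead or bare. Divide each leaf's total by 0.8 mm², since merged colonies cannot be scored individually.
4. Retain a set at about 1 conidium/mm² to assess early growth, and repeat the experiment independently.

**If counts still match:** Check that lesions formed well before harvest and that uninoculated plants have none. These settings rest on a single mutant, so run a pilot and move the harvest to about three days after lesion onset if necessary.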